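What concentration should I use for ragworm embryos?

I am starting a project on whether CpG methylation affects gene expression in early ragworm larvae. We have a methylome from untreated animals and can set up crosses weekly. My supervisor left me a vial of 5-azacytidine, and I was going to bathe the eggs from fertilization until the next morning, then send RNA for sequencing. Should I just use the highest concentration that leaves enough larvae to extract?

That would select for sick larvae without telling you whether they had lost any methylation. In annelid embryos, 5-azacytidine can prevent gastrulation with no detectable demethylation, and decitabine can stop the very first division. Responses vary with species and stage, so choose the compound before the concentration.

Split at least three independent crosses among solvent controls, your drug, zebularine at 10, 25, 50 and 100 µM, and GSK-3484862 at roughly 5 µM. That last one is a non-nucleoside inhibitor that works well in Nematostella, though you will have to find out whether it does in worms.

Follow development, then measure the fraction of CpG calls that are methylated using low-coverage enzymatic methyl sequencing with conversion controls. You want the smallest dose that reliably puts this fraction below the sibling control while larvae still gastrulate and keep their body plan. Undersized larvae and a loss of just a few percent are acceptable.

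From the mean paired loss d and the standard deviation s of those differences, calculate 8(s/d)² + 2 crosses for about 80% power. If s equals d, that means ten. Recheck global methylation in the main run, and treat expression changes as drug responses until independent evidence ties them to methylation.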